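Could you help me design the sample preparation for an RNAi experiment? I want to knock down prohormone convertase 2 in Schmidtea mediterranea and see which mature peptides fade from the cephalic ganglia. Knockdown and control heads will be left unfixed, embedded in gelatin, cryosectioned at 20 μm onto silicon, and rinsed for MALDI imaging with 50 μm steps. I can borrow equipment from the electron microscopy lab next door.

Borrow their supercritical dryer. Your rinsed sections would crack under nitrogen or in a desiccator, and supercritical CO₂ minimizes that, going by looks alone.

Dip sections for 10 s in ice-cold 150 mM ammonium acetate, then straight into 100% isopropanol for 30 s. Set them in the chamber beneath 10 ml of 100% isopropanol. Run in bone-dry liquid CO₂ slowly for 90 s and at normal speed for 30 s, and purge for 4 min. Keep them above 1200 psi and 31 °C for 4 min, ease down to 550 psi, vent completely, and add matrix.

This preparation shows neuropeptides localized within the ganglia. It may also wash some away, so a faint peak by itself doesn't demonstrate knockdown.

Why do the sections crack less this way? The cause isn't settled. Evaporating liquid exerts capillary forces, and avoiding them is a plausible explanation, but the additional time in solvent might instead stiffen the tissue.

You can proceed without resolving that. Dry knockdown and control sections together supercritically, and compare matching, intact regions across several animals.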